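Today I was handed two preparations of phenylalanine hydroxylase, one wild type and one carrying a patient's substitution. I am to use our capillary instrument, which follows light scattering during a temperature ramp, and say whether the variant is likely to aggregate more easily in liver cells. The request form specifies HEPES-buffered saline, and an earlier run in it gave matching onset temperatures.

Scattering rises when heated molecules clump, and the crowded interior of a cell favours clumping. Matching onsets in dilute saline could therefore conceal a real defect. I will ramp both proteins together, at equal concentration and in triplicate, with and without 30% (w/v) Ficoll 70, including blanks for each medium. Then I will compare the variant-minus-wild-type onset between media. A more negative gap in Ficoll would mean saline flattered the variant. Precedent is sparse, so I need to measure this before assuming either outcome.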